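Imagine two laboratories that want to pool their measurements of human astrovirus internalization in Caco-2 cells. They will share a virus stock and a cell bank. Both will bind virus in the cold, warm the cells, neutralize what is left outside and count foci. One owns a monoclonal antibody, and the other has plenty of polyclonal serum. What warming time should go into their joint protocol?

Have each laboratory measure its own escape curve before anyone writes down a time. They should warm untreated cultures for 0, 30, 60, 120, 180 and 240 minutes, then divide foci in antibody wells by foci in matched wells without it. Time zero must be almost empty, or they must correct the antibody or the chilling and repeat. They then interpolate half-escape between warmed samples, adding earlier points if they have overshot and later ones if the curve is unfinished.

Why not simply agree on an hour? Because with one human astrovirus in these very cells, an hour is about halfway for one monoclonal, while one serum needs about two. The antibody step probably contributes to the measured time, though how it does so is unsettled. Matching the clocks can therefore give different answers from identical cells, even with perfect neutralization at zero.

Since these groups want pooled numbers, they should share one antibody lot and one way of applying it, confirm the curve at both sites, and write that half-escape time into the protocol.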